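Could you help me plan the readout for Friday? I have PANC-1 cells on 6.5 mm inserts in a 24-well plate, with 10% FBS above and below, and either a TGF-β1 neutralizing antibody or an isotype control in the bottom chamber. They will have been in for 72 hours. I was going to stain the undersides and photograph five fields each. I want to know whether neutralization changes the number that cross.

Plan on harvesting the bottom chambers too. Under these conditions cells can cross and then detach, and your antibody may increase that population without altering membrane counts.

First collect the bottom medium and count its live cells. Next fix the floors with 70% ethanol, wash twice gently with PBS, and photograph about eight random fields each. Convert your field counts to cells per cm², then calculate:

Estimated crossing = 0.33 × underside density + 1.9 × floor density + floating cells.

Show retained and detached cells separately as well, and check division and survival before attributing a difference to crossing.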